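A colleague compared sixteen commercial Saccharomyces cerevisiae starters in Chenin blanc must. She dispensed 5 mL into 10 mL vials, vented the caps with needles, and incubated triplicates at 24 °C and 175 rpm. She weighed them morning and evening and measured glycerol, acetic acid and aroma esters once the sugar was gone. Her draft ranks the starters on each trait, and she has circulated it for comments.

Take the vials off the shaker and repeat the comparison at the same fill. Mixing sounds like a route to uniformity, but in vented vials this small it makes replicates diverge, most likely through oxygen entry. Acetic acid can have a coefficient of variation (CV) above 25%, so triplicates may put similar starters in almost any order.

The averages move too. Expect shaken 5 mL cultures to finish sooner, with roughly 15% more glycerol, about half the higher alcohol acetates and usually less acetic acid. She should not stretch her remaining must by shaking 3 mL portions. That produces acetic acid and acetaldehyde far in excess of normal wine, and agreement with mean CO2 curves from larger shaken vessels would not reveal it.

Support for this advice is narrow, and experience elsewhere is mixed. She can verify it first with four starters, each in six still and six shaken vials. For every trait, she should average the within-starter CVs (100 × SD / mean), add these up separately for kinetics and metabolites, and adopt the condition with smaller sums.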